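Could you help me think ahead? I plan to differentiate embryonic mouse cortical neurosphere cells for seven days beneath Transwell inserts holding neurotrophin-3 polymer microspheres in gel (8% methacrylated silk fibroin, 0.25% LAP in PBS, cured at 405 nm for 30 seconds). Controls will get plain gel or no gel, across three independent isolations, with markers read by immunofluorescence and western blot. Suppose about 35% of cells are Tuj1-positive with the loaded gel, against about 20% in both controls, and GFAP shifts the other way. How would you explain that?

Several things besides neurotrophin-3 could pass from the insert to the cells. Curing light and short-lived radicals do not reach them when the gel is cured separately, but residual LAP, its breakdown products and soluble fibroin can leach out. The PBS slightly dilutes the medium, while the silk and membrane can adsorb growth factors. If these effects killed cells or slowed glial expansion, the Tuj1 percentage could rise without any extra neurons. Moving from 20% to 35% by loss alone would require removing over half of the Tuj1-negative cells while sparing neurons. Plain gel shares these exposures yet matches the no-gel control, so carrier toxicity is a poor explanation.

The microspheres are the one material that plain gel lacks. Their polymer could release acidic products or traces of surfactant, but a small load degrading slowly into buffered medium, without touching the cells, is unlikely to cause such a selective shift. Blank microspheres would close that remaining gap. Fixation and staining are shared between groups and happen after the insert is removed, and agreement with the western blot would argue against an imaging artefact.

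The likeliest explanation is that active neurotrophin-3 leaves the microspheres, diffuses through the gel and membrane, and acts mainly through TrkC to favour neuronal over astrocytic differentiation. This raises Tuj1 and lowers GFAP, while the gel itself is essentially neutral. Better survival of young neurons may contribute alongside altered fate choice, and Tuj1 at seven days indicates early neuronal identity rather than functional maturity.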